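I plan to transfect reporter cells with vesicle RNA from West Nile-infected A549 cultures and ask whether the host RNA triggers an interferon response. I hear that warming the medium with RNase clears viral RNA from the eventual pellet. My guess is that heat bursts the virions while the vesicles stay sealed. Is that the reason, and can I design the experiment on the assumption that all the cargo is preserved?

Your explanation is the likely one, but virions might instead clump and spin out, or vesicles might leak too. Host RNA remains in an unknown proportion, so do not assume full preservation. The clearance itself holds for at least one strain in A549 medium, whereas heat alone leaves viral RNA that could trigger your reporter.

Give clarified infected and mock media 1 U/mL RNase A at 56°C for 30 minutes, then spin and precipitate. Confirm inactivation by plaque assay, and transfect only RNA that is negative for virus by RT-PCR.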